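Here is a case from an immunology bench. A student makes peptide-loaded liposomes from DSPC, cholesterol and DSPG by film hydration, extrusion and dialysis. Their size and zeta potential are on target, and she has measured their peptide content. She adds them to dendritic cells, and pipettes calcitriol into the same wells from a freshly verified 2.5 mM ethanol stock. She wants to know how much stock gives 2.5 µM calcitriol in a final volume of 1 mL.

Hearing DSPC and calcitriol together may make you want to apply a correction, so recall when one is needed. If calcitriol is dried into a DSPC and cholesterol film and then carried through extrusion and dialysis, only about 2% is likely to remain. A dose calculated from the input is then far too high an estimate, and you would switch to DOPC and assay the product.

Now follow the drug in this experiment. It goes straight from the ethanol stock into the well. It never passes through the extruder or sits in the dialysis bag, so neither step can remove any of it.

The ordinary dilution calculation is therefore right. The volume of stock equals the target concentration times the final volume, divided by the stock concentration. That is 2.5 µM times 1,000 µL divided by 2,500 µM, or 1 µL. She adds that amount, matches the 0.1% ethanol in her control wells, and reports 2.5 µM added calcitriol. Her liposome recipe can stay as it is.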